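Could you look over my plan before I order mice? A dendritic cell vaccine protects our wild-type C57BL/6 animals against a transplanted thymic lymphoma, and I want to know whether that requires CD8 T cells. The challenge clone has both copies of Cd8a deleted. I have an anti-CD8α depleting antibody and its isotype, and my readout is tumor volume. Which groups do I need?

Ordinary depletion can mislead when the tumor also carries the antibody's target, because direct killing can hide lost protection. Your clone lacks Cd8a and cannot make that target, so go ahead as usual.

Cross vaccine or control with anti-CD8α or isotype. Start two days before challenge, and adjust repeat doses to measured depletion. For each antibody, calculate protection as mean log volume in controls minus that in vaccinated mice. Protection under isotype minus protection under depletion gives the CD8 contribution, provided depleted controls grow readily measurable tumors.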